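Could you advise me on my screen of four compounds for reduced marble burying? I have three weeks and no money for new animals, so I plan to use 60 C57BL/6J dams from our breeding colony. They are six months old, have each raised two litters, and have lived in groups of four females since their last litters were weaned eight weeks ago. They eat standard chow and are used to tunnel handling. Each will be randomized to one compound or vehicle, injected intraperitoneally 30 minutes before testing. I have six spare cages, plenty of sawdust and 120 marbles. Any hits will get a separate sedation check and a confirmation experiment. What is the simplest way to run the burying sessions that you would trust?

Could these dams bury so little that I would miss a reduction? I would worry about pregnancy, lactation or recent weaning changing their digging, but eight weeks in female groups disposes of those. Six-month-old C57BL/6J females should dig readily, and tunnel handling should limit stress.

Could their age, breeding history or estrous cycles create a false hit? I don't see how they would do so systematically, because the histories match and treatment is randomized. Vehicle controls also share the stress of injection.

What else would leave marbles uncovered? A sleepy or uncoordinated mouse would, but your separate sedation check addresses that, and the confirmation experiment should catch chance hits.

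Could sharing six cages distort the comparison? Scent and time of day might affect digging, but I can spread both across treatments by including every treatment in each round, and you have enough sawdust to replace it.

Do I have enough animals and equipment? Five groups give 60 ÷ 5 = 12 mice each, and 120 ÷ 6 = 20 marbles are available per cage. Twelve rounds of five mice, at four rounds a day, take 12 ÷ 4 = 3 days.

So what would I run? I would use the standard test, with one mouse per treatment in each round and treatments rotated among cages. I would level 5 cm of fresh sawdust, set out 20 clean marbles in a four-by-five grid, and stagger injections so that each mouse enters 30 minutes after dosing. After 30 undisturbed minutes alone, she comes out gently, and someone blind to treatment counts marbles at least two-thirds covered. I would compare each compound with vehicle using Dunnett's test, with round as a block.

I am fairly confident that this will reveal large reductions, although twelve mice per group may miss modest ones.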